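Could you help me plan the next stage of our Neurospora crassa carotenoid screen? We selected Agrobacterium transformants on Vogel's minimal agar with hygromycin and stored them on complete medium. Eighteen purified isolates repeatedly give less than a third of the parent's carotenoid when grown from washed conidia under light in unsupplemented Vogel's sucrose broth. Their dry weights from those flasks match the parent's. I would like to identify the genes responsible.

You can move straight to the genetics. Nutritional mutants become a concern when low output might reflect poor growth, since they can survive on crowded selection plates and then starve in the screen. Your purified isolates reach parental dry weight in unsupplemented minimal broth, so that explanation does not apply and supplement testing is unnecessary.

1. Run the pigment extracts on HPLC alongside the parent, including ultraviolet detection for colourless phytoene. An accumulating precursor suggests a blocked enzyme step, whereas a drop in all products suggests an early block or altered regulation.
2. Compare cultures grown in light and darkness to look for defects in light induction.
3. Locate the insertions by flanking PCR or genome sequencing, and determine how many each isolate carries. Check known carotenoid and light-response genes first.
4. Cross each isolate to a wild type of the opposite mating type, and see whether pale colour segregates with hygromycin resistance.
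5. Confirm promising genes by complementation or with an independent knockout, measuring carotenoid per unit dry weight under your existing conditions.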